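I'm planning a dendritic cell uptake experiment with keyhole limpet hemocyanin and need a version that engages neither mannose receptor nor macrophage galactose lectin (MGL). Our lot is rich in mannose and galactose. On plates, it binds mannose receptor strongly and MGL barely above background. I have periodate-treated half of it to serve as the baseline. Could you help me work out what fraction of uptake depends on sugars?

First test the oxidized batch against each receptor, because it may be a better MGL ligand than your starting material. Expect mannose receptor binding to fall and MGL binding to rise. Periodate cleaves vicinal diols, sparing residues such as 3-substituted galactose and GalNAc. Damage to outer sugars may expose these survivors, although that explanation is unproven and the direction can vary with conditions.

Plate native and mock-treated protein beside a periodate dose series and a PNGase F digest with its own undigested control. The enzyme will probably lower mannose receptor binding while leaving MGL unchanged. If oxidation raises the MGL signal, reduce residual aldehydes, retest, and confirm that EDTA and GalNAc suppress binding.

Do not calculate your fraction by subtracting oxidized uptake from native uptake. A new MGL route could offset the lost mannose receptor route, and crosslinking could also alter uptake. Instead, compare native protein with and without receptor blockade or competing sugars. Keep the oxidized batch as a separate condition, labeled as having partially modified glycans.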